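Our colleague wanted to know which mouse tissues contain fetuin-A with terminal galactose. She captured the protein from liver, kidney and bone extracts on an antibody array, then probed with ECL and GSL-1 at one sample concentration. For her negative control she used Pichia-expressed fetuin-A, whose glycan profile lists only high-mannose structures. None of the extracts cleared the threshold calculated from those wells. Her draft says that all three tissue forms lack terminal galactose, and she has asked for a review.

Most people would start as she did, with a glycoform lacking the lectins' textbook ligand. However, ECL, GSL-1 and EEL can bind a yeast glycoprotein showing only high-mannose N-glycans. With ECL and GSL-1, it can even outshine a truly galactosylated form. Her threshold may thus sit above real positives, and the draft's conclusion is unsupported.

She should first compare the Pichia wells with buffer-only spots. Reports from different laboratories disagree, and mannose cross-reactivity is an unproven explanation, so her own material needs checking. She should then repeat the experiment as follows.

1. Print an antibody to an unmodified peptide epitope, and oxidize and block its glycans. If the epitope survives it, boil extracts for ten minutes in 0.5% SDS to release associated glycoproteins, then dilute into nonionic detergent.
2. Confirm equal capture with an antibody probe. Run a dilution series and compare in the rising range, since rankings can shift with concentration and saturation can lower signal.
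3. Make negatives from the tissue protein, which is the most important change. Use β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative for N-linked ligands. Include mock digests, verify removal independently and recheck capture.
4. Calculate a cutoff for each lectin as the mean plus three standard deviations of replicate digested wells, after investigating any control well above buffer. Count an extract as positive only if it exceeds the cutoff and loses signal on digestion.
5. Probe every extract with microvirin, which is selective for high-mannose glycans, or the broader ConA or GNL. Where they bind, regard the galactose lectin signals as ambiguous.
6. Report galactose only with support from galactosidase sensitivity or mass spectrometry. Loss after Endo H implicates high-mannose or hybrid glycans. Sugar competition shows that the binding site is involved without identifying the glycan.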